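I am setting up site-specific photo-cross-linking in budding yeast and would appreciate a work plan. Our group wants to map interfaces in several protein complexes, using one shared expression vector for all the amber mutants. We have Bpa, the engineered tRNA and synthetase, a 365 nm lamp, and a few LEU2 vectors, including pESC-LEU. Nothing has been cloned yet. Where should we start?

Start with the shared vector, since every later construct depends on it. Cloning straight into stock pESC-LEU retains a leucine tRNA gene next to the marker, which reportedly makes Bpa incorporation much poorer and could hide interfaces in all your projects.

1. Read the sequence upstream of LEU2 in each candidate. In pESC-LEU, the gene starts 463 nucleotides before the start codon. A vector without it can be used unchanged.
2. For pESC-LEU, cut out the gene's HpaI–SfoI segment after ruling out additional sites, then purify and close the blunt backbone. Where those enzymes are unsuitable, use inverse PCR and keep the LEU2 promoter intact.
3. Distribute the plasmid only after sequencing the deletion and testing growth on leucine-free medium.
4. Clone your tagged targets and pilot a few single amber mutants. Look for full-length protein that depends on Bpa, starting at 0.5 mM, and a known contact that cross-links only with Bpa and light.

The evidence covers just one multicopy vector and gives no effect size. Keep some unmodified plasmid so you can compare an identical mutant in both versions.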